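Protoplast transformation is meant to deliver DNA into fungal cells stripped of their walls. A concentrated sugar provides osmotic support, and one might think that any would serve. In Ilyonectria, however, mannitol works where equally concentrated sorbitol yields almost nothing, for reasons still unknown.

Tissue clearing is meant to let a microscope see deep into a specimen. Soaking in iohexol achieves this, but dims dyes such as Alexa Fluor 488, increasingly so as its concentration rises. That too is unexplained. The shared pattern is that a major component of the medium does more than its assigned task.

**Exercise**

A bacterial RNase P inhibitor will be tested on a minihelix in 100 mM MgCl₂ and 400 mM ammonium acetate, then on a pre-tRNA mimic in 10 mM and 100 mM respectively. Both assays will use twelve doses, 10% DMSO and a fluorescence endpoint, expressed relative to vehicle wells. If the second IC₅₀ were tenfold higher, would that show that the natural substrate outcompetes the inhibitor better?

**Solution**

Holding a concentrated ingredient constant does not hold its influence constant. Its minor interactions are multiplied by its abundance, and a changed system may be more vulnerable to them. Here DMSO matches the sugar and the iohexol, while cleavage matches transformation and brightness. Cleavage will read low, but calling the vehicle wells 100% conceals the loss. An IC₅₀ fitted to the remnant could err either way, and the changed buffer further undermines any claim about competition.

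RNase P can tolerate 30% DMSO in the first assay yet only about 2% in the second. Measure initial rates with the mimic at 0, 0.5, 1, 2, 5 and 10%, and divide each by the solvent-free rate. Work where the ratio is near one. If that cannot deliver the top dose, dissolve fresh compound in PEG 200, check solubility and repeat the titration. Then redetermine the IC₅₀ within the linear phase in the chosen solvent.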